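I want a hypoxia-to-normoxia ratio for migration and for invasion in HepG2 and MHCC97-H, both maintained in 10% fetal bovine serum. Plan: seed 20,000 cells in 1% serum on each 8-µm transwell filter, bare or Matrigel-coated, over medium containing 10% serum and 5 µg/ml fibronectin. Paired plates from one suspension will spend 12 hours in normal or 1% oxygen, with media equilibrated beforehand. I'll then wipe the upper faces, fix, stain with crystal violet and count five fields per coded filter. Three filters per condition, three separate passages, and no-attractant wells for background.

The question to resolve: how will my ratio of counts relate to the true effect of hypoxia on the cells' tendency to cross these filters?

Your counts reflect both how readily cells cross and how many live cells are available, so the first thing to weigh is whether low serum and hypoxia kill enough cells to distort the ratio. Any effect of serum alone is shared by the paired plates. Hypoxia would have to cause about 20% extra loss to turn a true ratio of 1 into 0.8. That is unlikely over 12 hours at 1% oxygen in these hepatoma lines, particularly with few cells, fresh medium and 10% serum just across the filter.

Different proliferation rates could also contribute. With doubling times of roughly one to two days, however, growth over 12 hours is limited, and moderate hypoxia is unlikely to stop it immediately. I would roughly expect a bias of a few percent to 10%, probably downward, which matters only if the effect itself is very small.

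The remaining concern is sparse counts, since HepG2 crosses filters poorly, especially through Matrigel. The serum gradient and fibronectin should help, and your no-attractant wells will show how far the signal stands above background. Low counts would mainly make that particular ratio less precise. Your shared suspension and pre-equilibrated media already take care of unequal starting material and most of the delay in reaching hypoxia.

Your ratio should therefore be a fair estimate of the true effect of hypoxia on crossing under these conditions, with values above 1 indicating more crossing and values below 1 indicating less. Calculate it within each passage, separately for each line and filter type. The Matrigel ratio describes movement and barrier penetration together, so compare it with the bare-filter ratio before attributing a change specifically to invasion. I would run the plan as written.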